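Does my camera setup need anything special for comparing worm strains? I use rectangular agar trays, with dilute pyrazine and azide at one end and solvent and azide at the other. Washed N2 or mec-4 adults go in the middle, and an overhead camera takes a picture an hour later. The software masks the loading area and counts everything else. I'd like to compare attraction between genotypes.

Load the worms first, and hold back the pyrazine until both strains have spread out, normally 15 minutes. Washed mec-4 animals stick together about that long, missing the freshest gradient, and masking the loading area cannot undo their late departure.

Add azide at both ends 5 minutes after the odorant and solvent. Photograph all trays at one fixed time beyond 2 hours. Count only paralyzed worms in equal windows over the spots, using (odor − control) / (odor + control). These timings come from one allele on round plates, so check dispersal with your camera.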